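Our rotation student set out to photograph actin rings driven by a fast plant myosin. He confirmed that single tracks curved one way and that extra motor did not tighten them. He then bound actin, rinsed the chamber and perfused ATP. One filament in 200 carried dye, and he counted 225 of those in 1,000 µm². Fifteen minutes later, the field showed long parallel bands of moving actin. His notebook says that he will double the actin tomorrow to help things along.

Doubling would take him in the wrong direction. Dividing 225 by the area and by the labelled fraction of 0.005 gives 45 filaments/µm², already well beyond the 5–20 at which straight-gliding actin starts to move collectively. He has ample collisions. The bands are probably streams oriented by perfusion and maintained by crowding, which leaves filaments little chance to curl off into rings. Watching them longer would recover a few rings at best.

Tomorrow he should aim for a third of today's coverage, about 75 dyed filaments in the same area, or 15 filaments/µm² overall. Around 2.4 µM filamentous actin is a reasonable first try, but the count should decide. His order of binding, rinsing and adding ATP can stay. He should film for 15–20 minutes with minimal light and take his photographs after the tenth minute, choosing rings that stay put and turn as his single tracks did.

This optimum has not been finely mapped. Continued bands would justify further dilution and a better rinse, while uncoordinated circles would mean he has diluted too far.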